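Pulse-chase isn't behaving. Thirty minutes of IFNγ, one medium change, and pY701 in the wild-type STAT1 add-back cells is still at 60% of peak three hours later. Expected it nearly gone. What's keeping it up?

Most likely the cells are still signaling. IFNγ binds its receptor tightly and sticks to cell surface heparan sulfate, so one medium change leaves enough to keep the JAKs active. STAT1 is then rephosphorylated as it recycles, and your curve reflects both phosphorylation and removal.

Next time, pulse for 30 minutes and compare your current medium change with three warm washes, and with three washes followed by 1 µM ruxolitinib. Collect at 0, 15, 30, 60, 120 and 180 minutes, with matched DMSO, an unstimulated well and parental cells alongside. With the kinases blocked, wild-type pY701 should be largely gone in about an hour. If it is, continued signaling was the cause, and I would use the inhibitor chase for any dephosphorylation comparisons. Staurosporine at 500 nM is the classic alternative, although it is much less selective.

If the add-back still decays more slowly than the parental cells under inhibitor, suspect overexpression, since a large phosphorylated pool can take longer to clear. In some systems, transient overexpression itself causes Y701 phosphorylation, so check the unstimulated add-back well for a baseline that could look like slow decay. Compare total STAT1 between the lines, then sort for near-endogenous expression or use a weaker or inducible promoter. If levels already match, sequence the construct and try it untagged if it carries a tag, since fusions can alter STAT1 shuttling and inactivation.

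If the lines differ only without inhibitor, the add-back may not be restoring SOCS1 feedback. Check SOCS1 and IRF1 mRNA at one to two hours, and confirm that you expressed STAT1α, because STAT1β is a weaker transcriptional activator. If neither line decays, check that your ruxolitinib blocks phosphorylation when added 30 minutes before IFNγ.

Run a twofold dilution series of your existing peak lysate too, because a saturated peak band inflates every later percentage. Normalize to total protein, as IFNγ induces STAT1 itself in the parental cells. If natural shutoff is what you want to measure, omit the inhibitor, keep the thorough washes and try a 15 minute pulse at about 1 ng/ml, expecting a tail lasting a few hours.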